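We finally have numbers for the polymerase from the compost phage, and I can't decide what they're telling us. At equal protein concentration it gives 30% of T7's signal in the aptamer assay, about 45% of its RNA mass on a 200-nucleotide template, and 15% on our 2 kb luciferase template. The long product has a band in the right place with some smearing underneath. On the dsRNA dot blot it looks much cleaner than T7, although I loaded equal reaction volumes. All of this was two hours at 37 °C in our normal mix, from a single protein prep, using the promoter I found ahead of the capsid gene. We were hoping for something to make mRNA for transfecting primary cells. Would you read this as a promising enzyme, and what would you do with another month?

I'd give it the month. It makes apparently full-length 2 kb RNA in another enzyme's buffer with a first-guess promoter, which is encouraging. You don't yet know that it's cleaner, though, because at 15% of the yield you loaded about a seventh as much RNA on the blot.

Settle that in week one. DNase-treat and purify both luciferase products, then blot equal masses, say 50, 200 and 800 ng, alongside a dsRNA standard. Start a second protein prep too, since a low active fraction could explain much of the gap with T7.

The drop with length and the smear suggest premature termination or RNase contamination. Incubate intact RNA with your prep in reaction buffer for two hours, beside a buffer-only control. If it degrades, add RNase inhibitor and a heparin or size-exclusion step. If it survives, suspect the enzyme is falling off, and optimize on the 2 kb template.

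Spend week two on that optimization. Start with pH, since some phage polymerases make severalfold more RNA near 6.5 than at 7.0 or above. Yours may not, so test 6 to 9 in half units, using 40 mM MES at 6.0 and 6.5, HEPES from 7.0 to 8.0 and Tris above that. Then try 25, 30, 37 and 42 °C, magnesium from about equal to total NTP to 15 mM above it, and 0 to 100 mM added salt. Compare two or three other candidate promoters from the genome, and take a time course, since an early plateau can mean an unstable enzyme. Score full-length RNA on a denaturing gel, because a higher yield can be mostly fragments, and repeat the blot under the winning conditions, including T7 at the same pH.

In weeks three and four, make capped, tailed mRNA with both enzymes, using N1-methylpseudouridine if that's your plan and checking its incorporation at small scale first. Enzymatic capping to cap 1 avoids assuming that this polymerase accepts cap analogues. Transfect equal masses into your primary cells and measure luciferase, viability and interferon response, including cellulose-purified T7 RNA as the practical competitor.

I'd continue if it reaches roughly a third to half of T7's yield with severalfold less dsRNA per microgram and at least equal expression. If the cleanliness disappears at equal loading, make your mRNA with T7 and cellulose cleanup.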